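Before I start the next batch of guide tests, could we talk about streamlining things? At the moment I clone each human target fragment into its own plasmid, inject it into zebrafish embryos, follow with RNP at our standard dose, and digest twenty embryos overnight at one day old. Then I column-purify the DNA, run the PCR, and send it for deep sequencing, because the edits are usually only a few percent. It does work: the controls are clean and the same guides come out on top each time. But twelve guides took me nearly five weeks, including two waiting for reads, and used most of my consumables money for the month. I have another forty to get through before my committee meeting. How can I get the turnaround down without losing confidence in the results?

I'd try isolating nuclei, which could let you screen by Sanger in days. Your few percent probably reflects unedited cytoplasmic plasmid swamping the edited nuclear copies.

- Order synthetic fragments carrying about ten targets each, with PAMs and 20 to 30 bases of native flank. Include a previously strong and weak guide's targets on each construct to link the batches.
- Inject 10 pg of plasmid into the cell, then about 3 fmol of RNP (twice a genomic dose) into the yolk. Separate injections prevent cutting in the needle. Keep one guide per group so neighbouring cuts don't interfere.
- At 24 hours, dechorionate and wash twenty embryos. Homogenize in 20 µl of ice-cold buffer (125 mM NaCl, 5 mM MgCl₂, 100 mM glycine, 20 mM HEPES, pH 7.6) and spin at 10,000 × g. Resuspend the pellet in 200 µl of buffer, underlay with 200 µl of 1 M sucrose in PBS and spin at 5,000 × g, then repeat this cushion. All spins are 8 minutes at 4°C.
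- Replace the overnight digest and columns with two to three hours at 55°C in 400 µl of 10 mM Tris (pH 8), 0.1 mM EDTA, 0.2% Triton X-100 and 200 µg/ml proteinase K, then 10 minutes at 95°C.
- Use 3 µl per 30 µl PCR, amplify about 600 bp and analyse with TIDE, with two clutches per guide and plasmid-only controls.

The gain is uncertain, so spend the first week running three known guides through this, and switch if their order holds and good guides rise above about 20%. Otherwise keep deep sequencing, because Sanger can't rank guides at a few percent. Barcode and pool 250 bp amplicons in one run, aiming for 10,000 reads each, and book it now.

You could also try DpnI on leftover purified DNA, provided the amplicon contains a site. It cuts bacterially methylated input and spares copies replicated in the embryo. Alternatively, use a Tol2 backbone with about 10 pg of plasmid and 25 pg of transposase mRNA, and collect at four or five days.

If these guides are ultimately for human cells, transfecting HEK293T cells and sequencing the native loci at 72 hours would be more relevant, with no target cloning.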